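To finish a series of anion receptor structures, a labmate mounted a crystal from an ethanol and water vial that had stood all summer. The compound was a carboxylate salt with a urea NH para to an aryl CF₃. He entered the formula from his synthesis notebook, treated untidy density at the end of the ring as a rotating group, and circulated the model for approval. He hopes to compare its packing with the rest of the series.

Density like this can arise from a rotating CF₃, but also from fitting fluorines to a group that has hydrolysed to COOH during long standing in wet solvent. His model assumes the first explanation. If the second holds, it contains ten excess electrons, which splitting and restraints can disguise.

Before approval, he should refine without the terminal atoms and see what returns in the difference map. An acid shows a planar carbon with two neighbours at roughly 1.21 and 1.31 Å, while a carboxylate has both near 1.25 Å. CF₃ shows three maxima near 1.33 Å or a continuous ring.

He should then compare the liquor, washed crystals and original solid by accurate-mass negative electrospray. An ion 23.998 Da below the parent points to conversion.

If carboxyl is confirmed, he needs to refine two unrestrained oxygens, locate the proton, recount the cations and report a different compound. If fluorine is supported, his disorder treatment can stand. The reaction is sparsely documented and its rate is unknown, so the vial's age alone cannot decide.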